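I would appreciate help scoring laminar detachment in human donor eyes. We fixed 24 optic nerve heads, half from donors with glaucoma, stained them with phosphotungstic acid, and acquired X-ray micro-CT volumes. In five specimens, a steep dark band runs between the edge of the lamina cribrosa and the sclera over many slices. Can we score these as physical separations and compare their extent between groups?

Yes, subject to the routine checks. The same appearance would deserve caution in conventional OCT, where birefringent sclera changes the light's polarization and can make an attached lamina seem detached over many slices. Your contrast comes from X-ray attenuation, which optical birefringence does not affect, so you can read the anatomy in the usual way.

Reslice each volume radially around the center of the canal. Follow the laminar beams outward, and score a separation where they end short of the sclera in adjoining planes. Confirm it in a transverse view and make sure the gap is comfortably wider than your resolution.

Check that stain reached the tissue on both sides, since unstained collagen gives weak contrast. Also look for reconstruction streaks and for cracks continuing from a cut surface. Dissection and shrinkage can open real gaps after death, so flag damaged specimens.

Then measure each separation in degrees of canal circumference, with the diagnosis concealed, and compare the groups, accounting for any paired eyes from one donor.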